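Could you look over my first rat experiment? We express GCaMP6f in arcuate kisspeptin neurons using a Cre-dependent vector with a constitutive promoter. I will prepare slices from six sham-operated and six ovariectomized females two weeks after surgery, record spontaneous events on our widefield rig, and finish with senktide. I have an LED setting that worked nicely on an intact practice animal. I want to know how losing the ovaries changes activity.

Try that setting on an ovariectomized slice, with senktide, before committing to it. In mice, these neurons can rest several times brighter after gonadectomy, without obviously more indicator protein or more frequent events. A constitutive promoter does not prevent this, since fluorescence also depends on calcium between events. The evidence is limited and may not extend to rats, but a similar shift could push your peaks beyond the camera's range.

Take a resting image of every slice at one shared, nonsaturating setting, and compare background-subtracted brightness, accounting for slice and animal.

If your pilots show that one setting captures both weak sham events and the largest senktide peaks, keep it. Otherwise, fix exposure and gain and adjust the LED until baseline histograms match, initially placing the 90th percentile of pixel intensity below about 30% of full scale. Log the measured power, then recheck peaks and bleaching.

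Report events as (F − F0)/F0, where F0 is resting fluorescence, with thresholds scaled to each cell's noise. Remember that a brighter baseline makes the same absolute rise look smaller.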